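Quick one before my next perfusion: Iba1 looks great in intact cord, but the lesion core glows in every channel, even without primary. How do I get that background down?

That is most likely autofluorescence from lipofuscin-like material in debris-laden macrophages, plus residual blood. My first choice would be TrueBlack, diluted to 1x in 70% ethanol, for about 30 seconds after immunostaining. Rinse in PBS and use an aqueous mountant, avoiding detergent afterwards because it strips the quencher. Sudan Black B (0.1% in 70% ethanol, filtered, for 10 to 20 minutes) is a cheaper alternative, but adds some far-red background.

At the perfusion, flush with PBS containing about 10 U/mL heparin until the outflow is clear and the liver pale, roughly 20 to 30 mL for a mouse or 200 mL for a rat. Follow with fresh 4% PFA without glutaraldehyde, and postfix at 4°C for no longer than overnight. This reduces background from red cells and fixation, but won't clear pigment or old haemorrhage, so expect to still need quenching.

To confirm the cause, mount a spare lesion section with no antibodies at all. If it glows, it's autofluorescence. If it's dark and your no-primary control is bright, the secondaries are sticking, or binding endogenous IgG that has leaked into the lesion. In that case, use highly cross-adsorbed secondaries and block for an hour in 5 to 10% serum from their host species. Add an anti-mouse Fab block if you use mouse primaries on mouse tissue.

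Put Iba1 in far-red, such as Alexa Fluor 647, where autofluorescence is usually weaker than in green. Try the quencher on a few adjacent sections first, since it can dim real signal, and image them alongside a quenched no-primary control at identical settings. Expect plenty of true Iba1 signal to remain in the core, because infiltrating macrophages express it too.

If the core still glows, switch to chromogenic detection with DAB, blocking endogenous peroxidase with 0.3% hydrogen peroxide for 30 minutes. Keep a no-primary control there too, as haemosiderin is also brown.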